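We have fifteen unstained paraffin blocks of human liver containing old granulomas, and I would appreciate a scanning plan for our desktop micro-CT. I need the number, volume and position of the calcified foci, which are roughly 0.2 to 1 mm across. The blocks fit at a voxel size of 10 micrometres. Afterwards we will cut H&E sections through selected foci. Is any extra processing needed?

Your targets are calcified, and mineral absorbs X-rays far more strongly than either liver or wax. Scan the blocks as they are.

Preparation becomes an issue when you need soft structures such as sinusoids, which contrast poorly with paraffin on laboratory instruments. That calls for a narrow-core pilot with prolonged scanning, drift correction and phase retrieval. If it fails, fixed liver can be freeze-dried, scanned and then embedded for histology, losing up to about 70% of its volume. Counting mineral deposits requires none of this.

Secure each block so that it cannot move, and use the same acquisition and reconstruction settings throughout, including beam-hardening correction. Your smallest foci span about twenty voxels, which is ample. Segment them with a consistent threshold, count the connected objects, and multiply each object's voxel count by the voxel volume. Record depths below the block face to guide sectioning.

Image quality in paraffin differs among labs, so check on the first block that the bright objects match mineral in the slides before finishing the series.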